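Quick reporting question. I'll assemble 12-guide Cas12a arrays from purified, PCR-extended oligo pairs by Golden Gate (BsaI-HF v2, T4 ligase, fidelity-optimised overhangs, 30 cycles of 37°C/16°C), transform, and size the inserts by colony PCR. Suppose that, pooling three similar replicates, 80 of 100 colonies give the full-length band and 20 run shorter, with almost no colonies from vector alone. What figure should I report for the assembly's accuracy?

The main question is what a full-length band could hide. Ligase can join mismatched overhangs, but with an optimised set this is rare, and it usually drops or adds units, changing the size. A wrong assembly that retains all twelve positions generally needs several misjoins, so it should barely affect your count, provided the gel resolves one unit of roughly 40–45 bp. Oligo synthesis and polymerase extension can also introduce single-base errors. These may affect an appreciable share of clones across roughly 500 bp, but they concern sequence fidelity, which is separate from whether the parts assembled.

The direct repeats could also promote deletions in the bacteria or mispriming during colony PCR. However, repeats of about 20 bp are poor recombination substrates, and PCR artefacts usually give a ladder beside the full-length product. Cleanly shorter bands are therefore probably real short arrays, and your vector control makes empty background negligible.

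Report 80%, worded as “80 of 100 colonies carried a full-length array by colony PCR, pooled from three assemblies,” with a 95% confidence interval of about 71–87%. That is a fair measure of assembly accuracy. Reserve “sequence-perfect” for clones you have sequenced.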